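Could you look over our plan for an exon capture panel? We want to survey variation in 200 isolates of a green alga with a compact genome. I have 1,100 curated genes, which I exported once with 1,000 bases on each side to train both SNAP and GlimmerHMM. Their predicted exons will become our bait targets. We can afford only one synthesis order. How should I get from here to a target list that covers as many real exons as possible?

Before ordering, test the flank length in that export, because an exon you fail to predict may get no bait. Flanks train the intergenic model. Long ones can cost SNAP up to about ten points of exon sensitivity, enough to undo much of your curation, while GlimmerHMM may be indifferent or slightly better.

1. Withhold one chromosome's curated genes for a final test, and another group for tuning.
2. Export the remainder with 250, 500 and 1,000 bases per side, adjusting coordinates and checking that every gene survives.
3. Train both programs on all three exports, then predict across the tuning chromosomes.
4. Within curated start-to-stop spans, count exons matching at both boundaries. Divide by reference exons for sensitivity and by predicted exons for specificity.
5. Give each program the length with its best exon sensitivity, watching specificity because false exons waste baits.
6. Confirm the choices with resampled training genes, then score the test chromosome once.

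The evidence across species is thin, so trust your own comparison. Build the target list from the two chosen models' exons plus your curated ones.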